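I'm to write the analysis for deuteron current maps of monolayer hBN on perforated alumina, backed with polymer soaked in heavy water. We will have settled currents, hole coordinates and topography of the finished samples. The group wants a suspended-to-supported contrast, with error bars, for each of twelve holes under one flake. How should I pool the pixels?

Pooling assumes that everything labelled "supported" is equally cut off from the collector. If a few positions have a side route to it, their average mixes signal with noise, and extra replicates won't unmix them.

Wrinkles could supply that route. They can carry protons from supported hBN to a backed hole, probably through trapped water. With little evidence even for protons, I can only suspect it for deuterons on alumina. It would shrink our contrast and could masquerade as variation between holes.

I'll trace wrinkles before pooling, since current along them may be real despite sound alumina. Using topography, I'll follow each to any hole, neighbours included. Then I'll histogram log current in five classes: flat supported, supported wrinkle, and wrinkled, rim and featureless areas over holes. Only the first supplies the denominator. Channel transport should appear along connected ridges, and other supported activity gets flagged for a damage check.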